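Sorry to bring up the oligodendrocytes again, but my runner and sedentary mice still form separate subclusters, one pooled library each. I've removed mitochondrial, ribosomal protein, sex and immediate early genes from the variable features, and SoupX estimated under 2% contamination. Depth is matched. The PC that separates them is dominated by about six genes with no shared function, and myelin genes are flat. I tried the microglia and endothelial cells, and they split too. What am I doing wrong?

Probably nothing. A few unrelated genes splitting three lineages indicates a library-wide difference, and my first bet is an artifact that your exclusions miss. Look for Cmss1, Cdk8, Gm42418 and Malat1 among your six, along with AY036118, Gm26917, Lars2 and Camk1d. Several of these loci collect rRNA-like reads in amounts that vary between preps, which may also explain Cmss1 and Cdk8. A ribosomal protein filter misses them, and a low SoupX estimate doesn't exclude them.

If those aren't your genes, the next candidate is physiology at collection. Sgk1, Fkbp5, Zbtb16 and Ddit4 suggest glucocorticoids, while Dbp, Nr1d1 and Per genes suggest circadian timing. Running can shift both, but so can handling or harvesting one group later. Third is genetic background, especially if the groups weren't littermates. Suspect that if the genes are nearly on or off between pools, or sit together on a chromosome.

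The quickest check is to plot the six by library across all cell types. To catch others, compare libraries within each type and review genes that shift more than about twofold in the same direction in all of them. For rRNA suspects, also view the reads in IGV, looking for a narrow pileup over a repeat. Confirm that both libraries used the same reference and Cell Ranger settings while you're there.

Then remove the offenders from the variable features and rerun PCA, neighbors and clustering. Distrust the artifact genes in differential expression too. If they are rRNA-derived and exceed a few percent of counts, drop them from the matrix and renormalize, since they distort the other genes too. Hormonal or clock genes can be left out of clustering but kept for differential expression. If the split persists, run Harmony on library to get shared labels, and compare conditions within those using unintegrated counts.

Don't be disappointed if the groups then mix completely. Exercise may change how many new oligodendrocytes form while barely altering mature ones, so look at the proportions of Pdgfra, Gpr17 and Enpp6 cells. With one pool per condition, any difference needs confirming in individual mice, for example by EdU with ASPA or CC1 staining in five or six per group.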